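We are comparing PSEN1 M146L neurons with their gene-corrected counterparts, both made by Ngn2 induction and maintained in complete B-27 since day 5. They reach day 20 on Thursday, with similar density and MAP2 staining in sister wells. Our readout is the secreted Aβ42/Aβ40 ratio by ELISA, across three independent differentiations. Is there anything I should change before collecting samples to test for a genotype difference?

Most people would collect the conditioned medium as it is and run the ELISA, and that is right here. Complete B-27 becomes a concern for respiration, where its antioxidants may mask lost spare capacity. That work calls for B-27 minus antioxidants from day 5, allowing until day 20 with Ngn2 alone or day 12 with miR-9/9* and miR-124. Reports of masking are mixed, so compare both media if you ever measure oxygen consumption. Your endpoint is amyloid secretion, so keep your medium, match the collection intervals and compare ratios across differentiations.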